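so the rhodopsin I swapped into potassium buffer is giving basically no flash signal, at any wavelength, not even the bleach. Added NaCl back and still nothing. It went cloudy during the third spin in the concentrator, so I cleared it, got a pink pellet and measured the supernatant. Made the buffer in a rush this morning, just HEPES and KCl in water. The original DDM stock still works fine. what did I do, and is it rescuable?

You left out the DDM. Repeated dilution with detergent-free buffer almost certainly left too little to keep the rhodopsin soluble, so it aggregated. Your protein is the pink pellet, and you measured a nearly empty supernatant, which explains why there was no bleach and NaCl didn't help. An absorbance spectrum of the supernatant should confirm that the retinal band is missing.

It may be partly rescuable. Pink means the retinal is still bound in a largely folded protein, though that doesn't guarantee it will redissolve.

1. Keep the pellet wet, cold and dark. Resuspend it gently in a small volume of your HEPES/KCl with 1% DDM, avoiding foam. If the concentrator membrane is pink, rinse it with the same buffer.
2. Rotate at 4 °C for two hours, or overnight if clumps remain.
3. Spin at 100,000 g for 30 minutes, or at top speed in a cold microfuge. A pink supernatant means you've recovered some. If the colour stays in the pellet or turns yellow, move on to fresh stock.
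4. Compare the spectrum with the original, looking for the same peak position, a similar ratio of 280 nm to visible absorbance and little scattering. If there's enough, run size exclusion in 0.05% DDM to remove aggregates and excess detergent.
5. Add 100 mM NaCl to an aliquot and check that its flash kinetics match the stock.

For the measurement you actually want to report, I'd start again from the good stock. Add 0.03 to 0.05% DDM to the potassium buffer and exchange on a desalting column, using two passes for thorough sodium removal. The concentrator also works with DDM in the buffer if you mix between short spins, although detergent can build up.

Check that this morning's HEPES was the free acid adjusted with KOH, since the sodium salt or NaOH would add millimolar sodium. If this is a sodium pump, allow several seconds between flashes in potassium, because recovery can be much slower.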